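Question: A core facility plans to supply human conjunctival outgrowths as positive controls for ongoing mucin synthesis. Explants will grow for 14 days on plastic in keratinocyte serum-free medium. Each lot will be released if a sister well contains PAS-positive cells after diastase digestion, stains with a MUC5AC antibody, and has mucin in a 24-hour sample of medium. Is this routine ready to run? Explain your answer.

Model answer: PAS also stains glycogen, but the diastase step removes that familiar source of false positives.

The real weakness is that every criterion detects existing material on one date, while the claim concerns its formation. A pool reflects its whole history of additions and withdrawals, and can look healthy when both have dwindled. For instance, mice whose macrophages move poorly can still have normal counts in an inflamed abdominal cavity, perhaps because slower departure masks slower arrival.

Here the pool is the mucin in goblet cell granules. Gradual release of an old supply could satisfy both stains and the test of the medium. The facility would then distribute inactive cultures as its standard of activity.

The routine is not ready. Outgrowths grown this way remain MUC5AC-positive and release some mucin after transcripts become undetectable and full-size protein almost disappears. The facility should keep day-0 epithelium from each donor as the reference, and harvest sister outgrowths, minus explants, on days 7 and 14. It should quantify MUC5AC mRNA and the blot smear near and above 500 kDa, disregarding the persistent 100–200 kDa bands. Stored and secreted mucin should be measured separately, with equal collection times, and divided by cell protein. A lot should be released only if transcript stays quantifiable, the smear stays clear, and all four measures hold up between harvests.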